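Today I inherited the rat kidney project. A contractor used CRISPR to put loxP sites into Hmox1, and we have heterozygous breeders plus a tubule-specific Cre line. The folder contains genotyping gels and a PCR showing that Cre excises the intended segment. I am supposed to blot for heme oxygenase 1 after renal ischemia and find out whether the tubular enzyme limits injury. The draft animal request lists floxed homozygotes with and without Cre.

Nothing in this folder tells me that the unrecombined allele makes protein. If an insertion has broken it, I would be comparing two deficient groups and could wrongly dismiss the enzyme. The mouse Atf4 allele MGI:4360510 is reported to be null without Cre because its cassette disrupts the first splice donor, and rat genes depend on splicing just as much.

I will therefore sequence across both insertions and align the reads with the normal gene, including any noncoding exons. I will also intercross without Cre, check for about 25% homozygotes at weaning, and follow their health.

The deciding measurement needs wild-type littermates, so I am adding them to the request. Resting kidney makes little of this enzyme, so I must compare after ischemia, with injury confirmed by histology. I will subtract background, normalize to loading, and divide the Cre-negative homozygote signal by the wild-type signal.

If homozygotes are healthy and within the wild-type spread, I will confirm protein loss with Cre and proceed. Partial expression means wild types join every experiment. Essentially no expression means these rats cannot answer a question about tubules specifically.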